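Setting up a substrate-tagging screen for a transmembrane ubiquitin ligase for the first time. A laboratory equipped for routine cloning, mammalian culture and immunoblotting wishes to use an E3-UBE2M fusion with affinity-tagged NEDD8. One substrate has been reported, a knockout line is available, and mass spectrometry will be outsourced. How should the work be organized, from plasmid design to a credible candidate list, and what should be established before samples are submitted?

Organize the work around the reported substrate, and submit nothing until a fusion labels it reproducibly above a matched control. Allow roughly four to six months.

1. Map the topology and build about three fusions, all lacking the RING so substrates survive: the smallest cytosolic domain that could bind substrates or their ubiquitin chains, that domain extended through its neighboring binding region, and the full RING deletion. A fusion that keeps the membrane region can express yet barely label, while short fragments can label even membrane-anchored substrates. The best design for your ligase is uncertain, so compare them. Attach UBE2M to a cytosolic terminus through a flexible linker of 10 to 20 residues, testing both ends if possible.
2. Build two controls: the same fusion with inactive UBE2M (C111S), and active UBE2M on an unrelated protein in the same membrane, or unfused for soluble fragments. The second identifies bystanders.
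3. Express these with His-biotin-tagged NEDD8 in the knockout line, which removes competition from endogenous ligase. Inducible lentivirus helps keep levels modest, which matters because excess NEDD8 enters the ubiquitin pathway. Confirm localization and comparable expression.
4. Pilot with one 10 cm dish per condition, adding biotin and any stimulus the ligase requires. Lyse in 8 M urea with detergent, purify and blot for total NEDD8 conjugates and the substrate. Shifted bands should require active UBE2M and be prevented by 1 µM MLN4924 during induction. Avoid boiling, which aggregates membrane proteins. Advance only fusions active on both blots, ideally two. Include the anchored one if it passes, since fragments may miss substrates recognized within the bilayer.
5. Scale to four independent replicates per construct, starting with two 15 cm dishes each, and purify on nickel followed by streptavidin. Agree on detergent removal and on-bead digestion with the facility, and blot a tenth of each sample before shipping.
6. Rank proteins enriched over both controls, starting at twofold and a 5% false discovery rate. Inspect those absent from controls separately. The known substrate should appear, while cullins are expected background.
7. Validate 10 to 20 candidates by comparing abundance, half-life and ubiquitination in parental, knockout and rescued cells. Credible substrates respond to wild-type ligase but not its RING mutant.

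If the pilot fails, change the fragment boundaries, fusion site or linker first, and confirm that the reported substrate responds to the ligase in these cells. TurboID is the fallback when fusion geometry prevents labeling, while whole-proteome comparison with the knockout suits substrates that are degraded.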